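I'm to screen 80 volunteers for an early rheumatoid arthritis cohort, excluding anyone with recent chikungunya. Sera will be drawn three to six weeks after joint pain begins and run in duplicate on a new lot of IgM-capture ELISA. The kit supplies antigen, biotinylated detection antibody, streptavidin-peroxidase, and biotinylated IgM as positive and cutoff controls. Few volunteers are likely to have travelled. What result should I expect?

My first guess is nearly all negatives, so I should ask what would make those believable. The controls reach their colour by a shorter route than the samples do. Whenever a reference skips part of a process, that part can break without disturbing the reference, and the run still looks healthy.

A volunteer's captured IgM has to hold antigen, which holds detection antibody, which holds the enzyme. The control IgM brings its own biotin and picks up the enzyme directly. If the antigen or detection antibody is bad, I'll get passing controls and pale sample wells, just as I would if nobody were infected. Duplicates will agree either way. I could end up enrolling people with viral arthritis as rheumatoid cases.

So I expect mostly negatives, but these controls can't tell me whether they're true. I'll obtain an independently confirmed chikungunya IgM serum and put it in every run beside a negative serum. I want one that is weak but consistently positive, since a strong one could stay above the cutoff through a partial loss of sensitivity. Before using any volunteer's sample, I'll try the lot on 8 to 10 known sera, from negative to strong. After that, I'll clear a volunteer only if the independent positive reads positive in the same run.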